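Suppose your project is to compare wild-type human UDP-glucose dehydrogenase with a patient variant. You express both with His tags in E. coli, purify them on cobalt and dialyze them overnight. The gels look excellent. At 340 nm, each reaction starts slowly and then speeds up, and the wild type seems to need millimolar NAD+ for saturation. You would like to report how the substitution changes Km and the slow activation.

Curves like these arise because the enzyme picks up UDP-4-keto-xylose inside the bacterium. That metabolite stabilizes the inactive hexamer and survives salt washes, dialysis and gel filtration. It creates your lag, roughly doubles the apparent Km for UDP-glucose, and can raise that for NAD+ tenfold or more. Maximal turnover barely moves, so you suspect nothing. Your comparison may just reflect how much each protein carried along.

So purify both again. After the ordinary washes, give the column glycerol-free **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the 260 nm peak has passed. Then elute and dialyze.

Now verify removal. Scan a concentrated aliquot, boil it for one minute, cool, spin and scan the supernatant. At 1 cm, divide supernatant A262 by 9,820 for nucleotide, and the drop in A280 by 50,600 for subunits. You want a ratio near zero. The wild-type lag should vanish, and return after five minutes with 1 µM UDP-xylose. Now measure your saturation curves, expecting mild negative cooperativity for NAD+ to remain.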